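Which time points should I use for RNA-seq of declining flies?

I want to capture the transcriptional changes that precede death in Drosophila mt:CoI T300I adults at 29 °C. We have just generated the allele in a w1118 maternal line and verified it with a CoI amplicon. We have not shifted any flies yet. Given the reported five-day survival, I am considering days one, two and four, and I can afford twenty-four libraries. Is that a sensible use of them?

Best answer: The w1118 maternal line is what catches my eye. The w1118 that has been examined carries proline at residue 109 of CoIII, and that suppresses T300I. The five-day figure belongs to flies with leucine there. Your amplicon cannot distinguish the two, so you could spend every library on flies that are not dying.

Before choosing days, sequence your line's mtDNA coding region and align it with the original mutant's. If it has proline, expect survival like that of controls. You would need to regenerate the allele from the original maternal lineage, or a close match homoplasmic for leucine 109. Introduce the selection transgenes through fathers so that this mtDNA is retained. Crossing your present females to leucine males will not transfer it.

Confirm that the new line is homoplasmic at both positions, and backcross it and its unmutated donor to the same males. Run a small survival curve, then choose an early time point and another just before deaths begin. Two genotypes at two times allow six replicates each. Save the proline line as a rescued comparison.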